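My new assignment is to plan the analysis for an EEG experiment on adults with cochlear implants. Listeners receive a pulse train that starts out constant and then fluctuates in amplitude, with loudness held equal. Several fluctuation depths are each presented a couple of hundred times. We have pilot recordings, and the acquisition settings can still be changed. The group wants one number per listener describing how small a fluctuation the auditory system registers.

My instinct is to fit a growth curve to the cortical change response, but I would mostly be fitting noise. In most users that response disappears below full depth, although the brain still follows the envelope. I need to measure that following directly, using the 40-Hz steady-state response during the modulated stretch.

The implant also produces 40 Hz, so significance alone proves nothing. I'll sample at about 262 kHz, take the mastoid opposite the implant against Cz, and interpolate over every pulse before filtering. Each listener also needs five minutes apiece of full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 gives latency in seconds. I'll accept 30–50 ms as neural and mark listeners with near-zero delays unmeasurable.

For the rest, I'll run Hotelling's T² on the complex 40-Hz coefficients of about 200 two-second segments per depth. My number is the shallowest depth with p < 0.05. It bounds the encoding threshold from above and has not been validated against perception.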